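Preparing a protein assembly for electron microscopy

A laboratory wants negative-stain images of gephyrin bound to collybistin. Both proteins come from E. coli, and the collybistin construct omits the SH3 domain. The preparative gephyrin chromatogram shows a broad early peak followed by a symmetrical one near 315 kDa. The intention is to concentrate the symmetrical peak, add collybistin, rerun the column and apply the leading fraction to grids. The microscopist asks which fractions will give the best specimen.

The specimen depends first on which gephyrin is kept. The symmetrical peak contains trimers, which do not carry collybistin through the column in plain buffer, even with the SH3 domain removed. Grids made as intended would show essentially gephyrin alone.

Return to the early material and pool the higher oligomers near 1.2 MDa. These assemble with collybistin without additives. For the greatest yield, also supply Folch fraction I brain lipids, dissolved in buffer with 1% dodecyl maltoside (DDM). If only trimers remain, these lipids are needed.

Combine both proteins and lipid at about 17 µM each, hold on ice for 30 minutes, and centrifuge. Separate on Superose 6 in reducing Tris buffer, pH 7.5, with 150 mM NaCl and 0.01% DDM. Collect the void, and confirm by SDS-PAGE that it holds both proteins before making grids. Process each protein alone with the same micelles for comparison.

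The assembly appears larger than 5 MDa, but void elution gives neither its true mass nor its stoichiometry, and it does not promise uniform particles.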